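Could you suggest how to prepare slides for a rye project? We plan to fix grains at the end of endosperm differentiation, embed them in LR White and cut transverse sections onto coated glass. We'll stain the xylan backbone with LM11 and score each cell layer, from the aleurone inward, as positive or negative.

Your negatives will depend on the probe having reached its target in every layer, and crowded sites can go unbound however good the probe. Ligands on nanoparticles capture protein poorly when the surrounding polymer is as long as their tethers, probably because it buries them.

Xylan's side groups can likewise obstruct LM11, giving you false negatives. Clipping off arabinose isn't enough in oat, where three or four layers under the aleurone remain almost dark unless treated with alkali, which probably acts by removing acetyl groups. Rye needs its own check.

Swell sections for 30 minutes in 2 M urea and rinse. Give adjacent ones buffer, arabinofuranosidase or NaOH, starting at 0.1 M for 30–60 minutes. Wash until neutral, stain, and score from the mildest alkali treatment at which labeling plateaus.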